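Knocking down an enzyme is meant to reveal which genes it controls. In HepG2 liver cancer cells, however, the chromatin enzyme NSD1 is barely expressed to begin with. Its knockdown probably yields little but noise, which can be mistaken for evidence that other enzymes cover for it.

Yeast crosses can mislead too. Certain fission yeast genes spread by killing spores that don't inherit them, but a laboratory stock may have acquired an antidote that makes the killer seem inactive. Through a loss in one case and a gain in the other, the stock supplies the negative result.

Exercise

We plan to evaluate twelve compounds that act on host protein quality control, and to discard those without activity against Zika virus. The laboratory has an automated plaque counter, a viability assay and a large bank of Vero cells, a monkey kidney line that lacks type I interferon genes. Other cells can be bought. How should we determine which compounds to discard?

Solution

The convenient choice would let one long-established stock define inactivity, although its quirks can prevent a sound intervention from showing anything. Vero cells resemble HepG2 in lacking a component, and a compound could be masked as the yeast gene is. Checking target expression won't suffice, because the missing component may lie downstream. Useful compounds could be thrown away.

Host-directed antivirals may need interferon even when their stated mechanism is unrelated. Limited evidence from receptor-deficient mice suggests this, and it needs checking in Vero cells, which can respond to type I interferon but cannot make it. Test every compound against vehicle in both Vero cells and permissive primary human cells, at nontoxic concentrations, and compare log reductions in titer. Keep any that work only in the primary cells. Since species and cell type also differ, block the interferon receptor in those cells, which should weaken an interferon-dependent effect.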